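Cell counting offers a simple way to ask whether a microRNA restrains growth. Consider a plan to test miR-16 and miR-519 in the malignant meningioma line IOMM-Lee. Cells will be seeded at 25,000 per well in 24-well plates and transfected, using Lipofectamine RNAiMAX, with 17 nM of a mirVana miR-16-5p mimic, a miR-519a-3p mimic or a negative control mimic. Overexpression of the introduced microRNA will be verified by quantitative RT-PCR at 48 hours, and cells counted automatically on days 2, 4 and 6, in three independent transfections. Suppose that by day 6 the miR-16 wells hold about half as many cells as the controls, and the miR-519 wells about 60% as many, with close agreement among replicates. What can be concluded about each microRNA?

I picture an IOMM-Lee cell taking up lipid complexes over the first few hours, loading some mimic into Argonaute, and losing target proteins over the next day or two. Control cells meet the same lipid and RNA dose, so delivery stress is largely accounted for.

Could one mimic be working by raising the other microRNA? The two have different seeds and come from separate loci, so this would need an indirect regulatory route. The induced microRNA would also have to reach levels rivalling a transfected mimic, whereas a modest endogenous shift is much likelier. Even then, it would be a downstream consequence of the mimic I added. Assaying both microRNAs in the 48-hour samples would be easy, but the conclusion doesn't depend on it.

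By day 6, my cell has divided several times and diluted its mimic, while the controls may be getting crowded. Is it still repressed when counted? Perhaps only partly, but the count records divisions lost earlier. Both fading repression and a control plateau would tend to narrow the gap, so neither explains it away. The day 2 and day 4 counts will show when it opened.

I would conclude that miR-16-5p and miR-519a-3p each restrain net growth of IOMM-Lee cells when overexpressed, reducing day 6 numbers by about 50% and 40%, respectively. Counts alone don't distinguish slower division from increased death or establish what the endogenous microRNAs do, and I wouldn't rank their potency on that small difference.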